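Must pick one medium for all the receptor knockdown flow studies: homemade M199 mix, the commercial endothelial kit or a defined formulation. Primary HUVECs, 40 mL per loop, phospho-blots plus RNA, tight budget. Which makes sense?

I'd choose homemade M199. At 40 mL per loop it is usually much the cheapest, and you can drop supplements for signaling experiments without changing the base.

1. Grow cells on gelatin or fibronectin in M199 with 20% FBS, 30 to 50 µg/mL endothelial growth supplement, about 100 µg/mL heparin and glutamine, using passages 2 to 5.
2. Transfect in Opti-MEM without heparin, which interferes with lipid delivery.
3. For endoglin or other BMP9/10 receptors, skip starvation and keep 20% FBS throughout, including static controls. Sample at 30 minutes and 24 hours. Low serum can make endoglin look essential, probably because ligand is scarce, while in 20% its knockdown can leave early pSMAD1/5 unchanged and raise it later.
4. For other receptors, pilot low against full serum. For starved phospho-blot runs, rest cells for about four hours in 1 to 2% FBS without supplement or heparin. Flow them in that same medium, since fresh serum triggers signaling itself. For their 24-hour RNA runs, start with 5 to 10% FBS, matched in the static controls.

The commercial kit is better if your cells grow poorly in M199 or were established in that kit and won't adapt, though it often contains VEGF and FGF that raise background phosphorylation. Defined medium earns its price mainly when your receptor's ligand is in serum, as with BMP9, and you need to control its dose.

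Before committing, check in one pilot that knockdown cells stay attached and controls induce KLF2. Then reserve enough of one serum lot and one supplement lot for the whole series. Equilibrating loop medium overnight in the incubator will reduce bubbles.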